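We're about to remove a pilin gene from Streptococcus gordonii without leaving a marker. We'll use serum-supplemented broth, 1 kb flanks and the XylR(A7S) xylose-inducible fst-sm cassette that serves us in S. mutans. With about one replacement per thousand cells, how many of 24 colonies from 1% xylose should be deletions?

Notice that the cassette's good record belongs to another species. A growth-blocking switch that is well adjusted for one host can be useless in its cousin, leaving edited cells as rare after selection as before.

Here the unedited cells should grow almost freely on xylose, so expect none of your 24 to be right, however good the transformation. You would need about 2,500 colonies for a 95% chance of one.

A single residue accounts for this. A7S and A7T are equivalent in S. mutans, but only A7T selects in S. gordonii, at roughly a thousandfold. Repressor stringency may be why. Obtain A7T, confirm it by sequencing, and compare it with yours at the pilin locus, since strain or site could still defeat it. Plate several clones with and without xylose. If counts fall a thousandfold and uninduced growth is normal, about half your picks should be deletions.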